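Deprived of one nucleotide, RNA polymerase should halt where it first needs it, so that transcript length reveals the start site. Apparently it can slip onward to the next stop, producing RNA that mimics an upstream start.

My other reading concerns magnetic resonance of mouse lumbar cord, where glycine probably supplies most of the peak conventionally labelled myo-inositol. Their frequencies nearly coincide, so myo-inositol gets overstated. Either way, one readout has two possible sources.

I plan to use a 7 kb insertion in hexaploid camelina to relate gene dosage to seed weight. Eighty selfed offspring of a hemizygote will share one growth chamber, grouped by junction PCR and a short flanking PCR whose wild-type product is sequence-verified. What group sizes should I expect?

Mendel says 20:40:20. Yet my intact-allele band also has a second possible source, corresponding to the overrun RNA or glycine: a same-sized homeolog from another subgenome. It can lose the competition in wild-type DNA, then amplify when both true targets are interrupted. I could get 20:60:0, with homozygotes contaminating my one-copy group.

There's nothing to subtract here, since the whole band would be misassigned. Before grouping, I'll sequence it from the two-band plants. Those giving homeolog sequence are probable homozygotes, to be confirmed using primers with more 3' mismatches to the homeologs. If all give target sequence and the two-copy group stays empty, I'll suspect an abnormal insertion and find another for the dosage series.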